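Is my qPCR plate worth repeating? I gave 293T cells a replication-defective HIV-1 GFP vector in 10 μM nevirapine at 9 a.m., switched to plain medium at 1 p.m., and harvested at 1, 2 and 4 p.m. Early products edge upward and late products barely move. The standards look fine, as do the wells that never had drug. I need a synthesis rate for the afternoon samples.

That shape is what I would predict, so the plate may be fine. Synthesis can remain inhibited for hours after such a pulse, particularly for late products. Just 1% drug carryover would roughly halve the rate, and around two thirds of particles may decay while waiting. Decay alone seems insufficient, but evidence is sparse and the cause remains open.

Repeat the culture experiment with an added arm kept in nevirapine, changing everyone's medium at 1 p.m. This reveals whether your small rise is simply leakage. Measure both products then, hourly and the next day to distinguish a delay from a lasting deficit. Sample untreated wells through the morning too, because their initial slope is the proper comparison. Normalize all wells to the same untreated value.

Also test extra rinses, a lower dose and a shorter exposure, any of which may speed recovery. For now, report your slope as accumulation after drug removal. It cannot stand in for the normal synthesis rate, even if plenty of cells turn green later in the week.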